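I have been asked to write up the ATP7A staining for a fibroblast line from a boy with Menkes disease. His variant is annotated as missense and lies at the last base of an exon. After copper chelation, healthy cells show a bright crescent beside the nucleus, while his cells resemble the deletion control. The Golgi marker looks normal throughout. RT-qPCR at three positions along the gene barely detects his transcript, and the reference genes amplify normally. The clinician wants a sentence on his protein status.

Blank staining can mislead when a missense line has normal RNA. Endogenous ATP7A is visible mainly because it gathers in the trans-Golgi network, so a full amount spread through the cell can look like none, and only a blot would settle it.

This line, however, has almost no transcript at any position tested. There is too little message to supply a normal pool of hidden protein, so the ordinary reading holds. I will report that ATP7A is undetectable by staining, consistent with little or no synthesis from a severely depleted transcript.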